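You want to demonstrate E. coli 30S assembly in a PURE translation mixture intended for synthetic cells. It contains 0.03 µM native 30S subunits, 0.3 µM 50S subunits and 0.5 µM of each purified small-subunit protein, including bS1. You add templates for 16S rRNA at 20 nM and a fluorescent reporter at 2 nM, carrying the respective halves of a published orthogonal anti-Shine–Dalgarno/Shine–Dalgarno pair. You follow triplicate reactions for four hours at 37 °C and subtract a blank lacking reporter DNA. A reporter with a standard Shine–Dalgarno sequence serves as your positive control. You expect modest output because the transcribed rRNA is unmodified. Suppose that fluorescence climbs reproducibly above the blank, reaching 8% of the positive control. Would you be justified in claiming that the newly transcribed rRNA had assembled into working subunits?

Fluorescence that rises reproducibly above a blank without reporter DNA tells me that reporter protein is being made. The subtraction removes the mixture's own glow, and agreement among triplicates makes a stray well unlikely. Slow maturation of the fluorophore or exhaustion of the mixture could lower the yield, but neither would create a signal. So some small subunits are translating this message. Which ones?

The mixture contains 30 nM native 30S subunits, fully modified and ready from the first minute. Any new subunits must first be transcribed, folded and loaded with proteins. The orthogonal pair is meant to exclude the native ones, but mismatched pairing only makes initiation less favourable. Protein bS1, which I have supplied generously, helps ribosomes bind messages with poor Shine–Dalgarno sequences. And however selective the pair is in cells, where thousands of messages compete for ribosomes, my native subunits have no other message to occupy them.

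Could that leak be large enough? If output scales roughly with active subunits, and native ones drive the positive control, they would need to read the orthogonal reporter at only about a twelfth of the standard rate. Reports of such leak are mixed, with some labs detecting none, but it is plausible here, and it would give a reproducible climb to 8% with no assembly at all. My blank cannot reveal this, because removing the reporter removes the leak too. Nor does my expectation of modest output help, since leakage also predicts a weak signal.

I could omit the 16S template, but at ten times the reporter's concentration it probably draws heavily on polymerase and nucleotides, so its absence could inflate the background. A fairer comparison would keep that burden, using the same template with a decoding-site mutation that inactivates the subunit.

Assembly may well be happening, but I am sure this result alone does not justify the claim. I would repeat the experiment alongside that inactive template, also at 20 nM, and claim working subunits only if the intact rRNA gave clearly more fluorescence from the orthogonal reporter.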